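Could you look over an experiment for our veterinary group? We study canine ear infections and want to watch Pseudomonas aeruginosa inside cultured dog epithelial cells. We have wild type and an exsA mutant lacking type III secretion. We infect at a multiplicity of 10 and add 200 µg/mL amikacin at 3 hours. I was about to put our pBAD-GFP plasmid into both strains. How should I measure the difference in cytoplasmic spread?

Change the wild-type label before you start. Inducing pBAD-GFP with arabinose can weaken secretion and reduce spread, pushing wild type toward the mutant's vacuolar pattern. Use a GFP reporter driven by a type III secretion promoter there. Your plasmid still suits the mutant, which would leave that reporter dark.

Keep your infection schedule, including propidium iodide with the amikacin. At 3.5 hours, add L-arabinose to 1% in mutant wells only. Collect hourly images between 4 and 20 hours, and calculate the share of invaded, dye-negative cells showing spread. State that the wild-type value covers bacteria expressing the secretion system, because silent vacuolar ones will be missed.

This effect is documented in only one strain background with one construct, so try both labels in your wild type first. Also compare its secreted proteins after 2 mM EGTA, with and without plasmid and arabinose, on a gel normalized to culture density. Return to your original design only if spread and secretion are both intact. Simply using less arabinose is not an established remedy.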